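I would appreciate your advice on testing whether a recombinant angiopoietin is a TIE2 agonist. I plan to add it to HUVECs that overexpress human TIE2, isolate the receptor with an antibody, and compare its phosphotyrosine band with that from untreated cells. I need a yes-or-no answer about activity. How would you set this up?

A clear band will give you a yes, but a faint one cannot give you a no. Mouse Angpt4 reads low on that blot while measurably activating TIE2 at cell contacts. Your ligand may or may not share this behavior, so look directly.

Incubate confluent cells for one hour with 500 ng/ml ligand, next to ANGPT1 and untreated controls. Label total and phospho-Tyr992 TIE2. In confocal images from repeated experiments, outline a few hundred junctions per group from randomly selected cells, and compare their phosphorylated-to-total ratios. Blot sister cultures with the same phospho-antibody too.

Why would the two assays disagree? The cause hasn't been pinned down. Mouse Angpt4 is less oligomerized than human ANGPT4 and might activate only a small junctional pool that gets diluted in a lysate. Its sequence or preparation could also make it weak, and differing antibodies could produce the gap.

If both readouts are positive, stay with blots. If only the junctions respond, use imaging. If neither responds while ANGPT1 does, test lumen enlargement in HUVEC spheroids before answering no.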